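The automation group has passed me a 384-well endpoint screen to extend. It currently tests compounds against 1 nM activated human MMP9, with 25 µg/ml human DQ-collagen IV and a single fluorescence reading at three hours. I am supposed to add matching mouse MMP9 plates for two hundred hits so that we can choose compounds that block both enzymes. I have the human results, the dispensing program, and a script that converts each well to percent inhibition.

The whole screen depends on the gap between uninhibited wells and blanks, and on the mouse plates I expect that gap to vanish. Human MMP9 digests this collagen well, but 1 nM mouse MMP9 reportedly gives no detectable digestion despite being active. The script would still print percentages, and with no traces to inspect, I could mistake noise for species selectivity. I need to settle the substrate before dispensing compounds.

First, I will add enzyme species and substrate species to the plate records. I will activate both full-length enzymes with APMA overnight at 37°C, using 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

Next comes a kinetic pilot on 25 µg/ml porcine DQ-gelatin, read for 30 minutes, with dilutions around 0.25 nM human and 1 nM mouse enzyme. I want concentrations over which (sample slope − blank slope) / enzyme concentration stays constant, and an endpoint that falls in the linear phase and well above the blank.

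The pilot will also carry both enzymes at 1 nM on 25 µg/ml of our collagen, held for three hours at 37°C and read at 495 nm excitation and 515 nm emission. The mouse negative rests on sparse evidence, and a few wells will test it. If mouse enzyme fails only on collagen while human enzyme digests that lot, the pairing is responsible. Failure on gelatin as well would send me back to the activation or the stock.

Then I will screen the hits against both enzymes on gelatin, with vehicle and no-enzyme wells on every plate. Repeating the human arm keeps a substrate difference from masquerading as a species difference.

Finally, I will have the script calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)] only when the vehicle wells clearly exceed the blanks. Any other plate will be marked uninterpretable.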